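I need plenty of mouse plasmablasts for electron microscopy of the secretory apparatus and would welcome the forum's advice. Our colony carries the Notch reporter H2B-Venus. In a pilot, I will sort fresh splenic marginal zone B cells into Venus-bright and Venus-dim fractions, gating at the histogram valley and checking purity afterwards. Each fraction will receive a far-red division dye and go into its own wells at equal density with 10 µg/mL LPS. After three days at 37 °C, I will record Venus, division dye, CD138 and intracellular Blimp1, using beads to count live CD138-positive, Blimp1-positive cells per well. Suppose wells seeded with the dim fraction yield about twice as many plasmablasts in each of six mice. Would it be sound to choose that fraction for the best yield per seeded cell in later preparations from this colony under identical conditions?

Venus brightness is an imperfect guide to current Notch activity, because a histone fusion lingers after signalling stops and is roughly halved at each division. Four divisions could make a bright cell about sixteen times dimmer, so finding plasmablasts among the dim cells on day three would say little about their origin. You, however, separate the fractions before culture and keep them in different wells. Whatever happens to the fluorescence afterwards, you know which fraction produced each plasmablast.

Your readout also suits the decision. A percentage could rise simply because other cells died, whereas beads give you an absolute live count from an equal starting number. Requiring Blimp1 as well as CD138 makes misidentification unlikely. A few percent of cells sorted into the wrong fraction would tend to narrow the difference, and your purity check would catch anything much larger.

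Could the dim cells win for reasons unrelated to Notch? They certainly could, since one extra division in three days would be enough to double the yield. They might also survive better, or include cells already closer to differentiation. Those possibilities would matter for a claim about mechanism, but each still gives you more plasmablasts per cell seeded, and each should recur with the same colony, gate, density and LPS treatment. Your division dye may hint at the explanation, though your choice does not depend on it.

As for chance, each mouse provides its own comparison, and six agreeing in direction would happen only about three times in a hundred if the fractions were equivalent. A similar twofold advantage every time is more persuasive still. The total you obtain per spleen will also depend on how many cells fall in the dim gate, but that does not alter the yield per seeded cell that you asked about.

So yes, given that result I would choose the dim fraction and keep the procedure as it is. The advantage may not always be exactly twofold, but I would be quite confident of its direction.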